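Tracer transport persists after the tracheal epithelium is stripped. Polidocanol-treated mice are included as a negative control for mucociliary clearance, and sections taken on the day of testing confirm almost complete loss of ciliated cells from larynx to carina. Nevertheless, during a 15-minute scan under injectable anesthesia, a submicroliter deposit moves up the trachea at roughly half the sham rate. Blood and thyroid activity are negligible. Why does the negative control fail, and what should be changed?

Most likely breathing is moving the tracer. Airways narrow on expiration, so air leaves faster than it enters and pushes mucus toward the larynx, even during quiet anesthetized breathing. That could explain half the sham rate without cilia. Don't subtract it as background, because airflow adds little when cilia work.

Instead, deposit tracer and scan immediately after anesthetic overdose, keeping mice level and at 37°C. Cilia keep beating after death, so shams should clear near their live rate and treated mice hardly at all. The airflow effect may not hold in every setup, so confirm this in a few of each first.

Gravity and capillary spreading can also shift liquid along a trachea wet with exudate. Even 0.5 µL is a large drop in a tube about 1 mm wide. Low blood and thyroid counts argue against absorption, but not surface flow. Replot your scans as activity along the trachea. A broadening peak or an early jump suggests spreading or dragging by the catheter, while steady travel suggests airflow or drainage. If movement persists after death, tilt the animal to test for drainage. Surviving ciliated strips are less likely, but a whole mount will reveal them.

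For the next run, deliver 50 to 100 nL of particulate tracer with a nanoliter injector, pausing before withdrawal. Track the center of activity rather than its leading edge.

I would also add a control with intact epithelium and immotile cilia, such as an inducible Dnaic1 knockout, since stripping changes the surface liquid too. Scan it after euthanasia as well. If background movement remains, use bead tracking on excised tracheas.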